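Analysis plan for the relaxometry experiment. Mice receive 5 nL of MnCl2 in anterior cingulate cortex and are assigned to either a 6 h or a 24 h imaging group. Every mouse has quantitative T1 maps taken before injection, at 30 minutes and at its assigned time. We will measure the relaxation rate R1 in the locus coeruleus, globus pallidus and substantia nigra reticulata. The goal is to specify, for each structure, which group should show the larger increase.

We predict a larger increase at 6 h in the locus coeruleus, and at 24 h in the pallidus and nigra.

Ordering these structures by remoteness would mislead us. Path length divided by about 5 mm/h puts brainstem arrival within roughly two hours, ahead of both groups' scans. The small deposit then empties over the day, so its direct targets can lose Mn(II). Structures downstream of the heavily loaded striatum may continue to receive it. R1 follows this same balance of supply and clearance.

After aligning the maps, we will place bilateral regions about 0.3 mm wide and calculate ΔR1 = 1/T1(t) − 1/T1(30 min). We will model ΔR1 by group, region and their interaction, with mouse as a random effect. We will verify injection placement at 30 minutes, confirm that the source has faded in the late group, and inspect the fourth ventricle for spillover.

The predictions are provisional because the supporting evidence is thin. A late gain would fit relayed supply without proving it.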